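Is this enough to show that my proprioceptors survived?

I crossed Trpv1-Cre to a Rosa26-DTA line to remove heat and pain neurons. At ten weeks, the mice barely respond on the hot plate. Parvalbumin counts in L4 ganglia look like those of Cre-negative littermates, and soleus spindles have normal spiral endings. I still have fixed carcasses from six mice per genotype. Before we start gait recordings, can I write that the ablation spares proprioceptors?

Not yet. You need to examine the back, because your samples mostly represent the limb.

Proprioceptors supplying back, abdominal and limb muscles express different genes before birth. Some express Trpv1 in the embryo, so Trpv1-Cre recombines in them. These cells selectively supply back muscles and contact motor neurons in the median motor column.

The drop in a pooled count equals the subtype's share multiplied by the fraction killed. Back-type cells are roughly 10% of proprioceptors at L3-L4 and 60% at mid-thoracic levels. Killing half would lower your lumbar count by about 5%, which is easily missed, and a thoracic count by about 30%. The soleus would look normal.

Do the following in both genotypes.

1. Dissect T6-T9 and L3-L4 ganglia separately and count parvalbumin neurons per ganglion. Add Runx3 if possible, since parvalbumin also labels some skin mechanoreceptors.
2. Stain erector spinae and soleus for VGLUT1 and neurofilament. Count innervated spindles and tendon organs in matched regions. Use absolute numbers, because percentages miss spindles that never formed.
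3. Stain thoracic and lumbar cord for VGLUT1 and ChAT. Count boutons on motor neuron cell bodies and proximal dendrites, separating the median column (back) from the lateral column (limb). Lumbar sections contain both.
4. If the counts are unclear, combine parvalbumin with in situ hybridization for Tox (back), C1ql2 (abdominal) or Gabrg1 plus Efna5 (limb). Try these in adult controls first, as they were validated in embryos and newborns.

Selective loss would appear as fewer thoracic proprioceptors, back muscle endings and median column boutons, with limb measures preserved.

How many cells this cross kills, and whether posture changes, is not established. Estimate the expected loss by crossing your driver to a reporter and measuring the labeled fraction of proprioceptors at each level. Adult TRPV1 staining cannot show the lineage. If back proprioceptors are missing, you cannot attribute postural changes solely to lost pain or heat sensation.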